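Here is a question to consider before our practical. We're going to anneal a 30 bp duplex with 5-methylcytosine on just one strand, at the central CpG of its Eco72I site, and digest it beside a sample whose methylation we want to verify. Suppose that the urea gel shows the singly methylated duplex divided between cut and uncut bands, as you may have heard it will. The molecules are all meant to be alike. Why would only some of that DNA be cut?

The mechanism hasn't been established. The behaviour itself is clear, though. Treat short duplexes with 1.8 units of Eco72I per pmol for 16 hours at 37 °C. Without methylation, they are cut completely. With both strands methylated, they resist almost completely. With just one methylated, top or bottom, they are partly cut, and this happens in more than one flanking context. So the protection comes from 5-methylcytosine at the central CpG, and each strand's methyl group contributes.

You might picture the enzyme slowly breaking both strands, or you might picture it nicking one and leaving the other. Your gel could look the same either way, because urea pulls the strands apart. Even a result near one half, which is roughly what to expect, proves neither picture.

Fortunately, you can judge your sample without choosing between them.

First, anneal four controls with your sample's flanking sequence: one unmethylated, one methylated on top, one on the bottom and one on both strands.

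Second, digest them alongside the sample under the conditions I just gave you, keeping the units per site equal. A value obtained at another dose or time can't be assumed to carry over.

Third, run everything on 20% polyacrylamide containing 8 M urea. Check that the unmethylated DNA is entirely cleaved and the doubly methylated DNA is protected.

Fourth, divide cut signal by total signal in each lane. Call that h for the hemimethylated controls and C for the sample.

Fifth, remember that C counts all the unmethylated DNA but only part of the hemimethylated DNA. The rest sits in the uncut band, so even purifying that band won't guarantee full methylation. The incompletely methylated share lies between C and C/h. If C were 0.06 and h were 0.6, that would be 6% to 10%.

Set your tolerance before you scan, and pass the sample only if the upper figure meets it.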